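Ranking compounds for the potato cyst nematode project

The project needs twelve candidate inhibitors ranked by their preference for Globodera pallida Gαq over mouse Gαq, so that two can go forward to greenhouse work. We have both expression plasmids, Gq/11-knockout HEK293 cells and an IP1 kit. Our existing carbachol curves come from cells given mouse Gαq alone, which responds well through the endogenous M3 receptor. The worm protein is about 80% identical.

Establish a response from the worm protein before testing compounds. Under the mouse conditions, a nematode Gαq can be completely silent, and it can stay silent with either the chaperone RIC-8A or extra M3 alone. Trying these in turn could make you discard two additions that are needed together. Poor folding combined with weak coupling is a plausible but unproven explanation.

1. **Supply both from the start.** Transfect 2.8 million cells in a 10 cm dish with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, using 24 µg polyethylenimine.
2. **Check the requirement in the same pilot.** Evidence is limited and other labs' results are mixed, so it may not apply to your protein. Compare Gαq alone, with RIC-8A, with M3 and with both. Match each with a control lacking Gαq to reveal background. Include mouse Gαq, which needs neither addition and therefore validates only the assay.
3. **Stimulate after 48 hours.** Use 50,000 cells per well of a 384-well plate, and titrate carbachol up to 100 µM for 40 minutes at 37 °C. Use LiCl buffer so that IP1 accumulates.
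4. **Subtract unstimulated from stimulated IP1 concentration.** This isolates the agonist response. Accept a condition only if its response rises with dose and exceeds its matched control across three independent transfections. If all conditions are flat, check expression and localization before declaring the protein inactive.
5. **Choose the carbachol dose from your own curve.** The response may peak below the top dose. Titrate each compound at your chosen dose against the accepted condition, and do likewise for mouse Gαq.
6. **Confirm inhibition by calcium mobilization.** Report potencies and agonist doses separately for each assay, because apparent potency can differ substantially. Rank compounds by mouse IC50 divided by worm IC50 within one assay, noting the different transfection conditions.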